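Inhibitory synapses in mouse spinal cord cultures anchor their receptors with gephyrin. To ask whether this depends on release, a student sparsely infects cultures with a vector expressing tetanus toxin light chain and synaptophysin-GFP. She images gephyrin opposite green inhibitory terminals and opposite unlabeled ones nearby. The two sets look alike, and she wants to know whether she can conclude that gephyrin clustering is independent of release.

**1. How can such similar measurements arise?**

Release may be dispensable, or both sets may contain silent synapses. Weakly expressing neurons can make enough toxin to cleave VAMP2 without making visible GFP. Their terminals pass even the strictest cutoff and dilute any difference. Her result is therefore inconclusive.

**2. Which comparison should she make?**

She should compare green inhibitory terminals in toxin cultures with green inhibitory terminals in sisters given a reporter-only vector, where no control can contain toxin. Infection day and sparseness should match, and receiving cells should lack GFP. She should confirm silencing by evoked FM loading and analyze coverslips, blocking by preparation. She should also compare network activity, because this design alone cannot establish synapse specificity.

**3. How can she tell whether her original controls were usable?**

Evidence for the problem is qualitative and from one system, so she must check. She should select terminals by bassoon, then reveal staining for uncleaved VAMP2. With negative fractions q for unlabeled neighbors, s for green toxin terminals and b for toxin-free terminals, contamination is approximately (q − b)/(s − b). A small value supports her original comparison.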